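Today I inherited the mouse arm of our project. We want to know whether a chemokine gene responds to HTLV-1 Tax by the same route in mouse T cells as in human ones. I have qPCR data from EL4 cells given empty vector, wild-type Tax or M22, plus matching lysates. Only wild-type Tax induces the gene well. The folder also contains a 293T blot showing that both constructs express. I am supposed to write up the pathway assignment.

Target RNA reflects how much Tax protein is present as well as what that protein can signal. In T cells the two are linked, because NF-κB activity stabilizes Tax. M22 could therefore be scarce despite normal mRNA and an NF-κB-independent promoter, and 293T cells would hide that. Adding an inhibitor or dominant-negative IκBα would only repeat the ambiguity.

I cannot assume this carries over to mouse cells, especially as labs disagree, so I will blot the EL4 lysates within the linear range. Comparable bands would clear the worry.

If M22 is low, I will dilute wild-type plasmid with empty vector, keeping total DNA fixed, and graph chemokine induction against Tax protein. Then I will calculate (M22 fold change − 1) / (wild-type fold change at matching protein − 1). Something near one means scarcity could explain the defect, while something much smaller supports an NF-κB contribution. If so little wild-type Tax barely induces the gene, I must leave the pathway unassigned.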